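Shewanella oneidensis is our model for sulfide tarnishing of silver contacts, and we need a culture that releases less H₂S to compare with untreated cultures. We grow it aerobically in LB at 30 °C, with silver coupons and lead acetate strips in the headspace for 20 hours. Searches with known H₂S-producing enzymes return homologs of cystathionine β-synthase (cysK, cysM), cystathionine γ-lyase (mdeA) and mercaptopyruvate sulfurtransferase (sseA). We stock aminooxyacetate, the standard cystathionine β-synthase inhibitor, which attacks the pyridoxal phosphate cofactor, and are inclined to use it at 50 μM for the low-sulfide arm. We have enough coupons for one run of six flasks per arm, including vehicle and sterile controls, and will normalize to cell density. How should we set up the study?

The homology hits do not all point toward sulfide production. CysK and CysM resemble cystathionine β-synthase, but their usual bacterial job is to consume sulfide, combining it with O-acetylserine to make cysteine. In aerobic LB, the likely source is cysteine breakdown by MdeA, with a contribution from SseA. Aminooxyacetate attacks pyridoxal phosphate enzymes broadly, so it could inhibit MdeA and the transaminase feeding SseA, but also the two enzymes that recapture sulfide.

Is that recapture large enough to matter? A gram of dry cells per liter, at about half a percent sulfur, contains roughly 150 micromolar sulfur. LB offers perhaps a few hundred micromolar cysteine equivalents. Much is assimilated directly, but demand is comparable to supply, so blocking even partial recapture could offset reduced production. Release might fall, stay level or rise.

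The dose adds doubt. Aminooxyacetate forms oximes with pyruvate and other keto acids, and a culture metabolizing tens of millimolar amino acids could easily produce enough to consume 50 micromolar inhibitor well before 20 hours. Modest growth inhibition concerns me less, because density measurements will expose it, although silver responds to total sulfide rather than sulfide per cell.

Detection should be easy. Ten nanometers of silver sulfide over a square centimeter requires only about 30 nanomoles, whereas 20 milliliters releasing 100 micromolar supplies 2,000. The strips will compete for that gas, but identical strips in every flask should preserve the ranking. Six flasks per arm should resolve a twofold difference, provided the treatment creates one.

I would hold the coupons until a strip-only pilot has established the low-sulfide arm. Compare vehicle, 50 micromolar aminooxyacetate and a few doses of propargylglycine, which targets MdeA-type lyases, under the same 20-hour conditions. Then run the silver with whichever treatment clearly lowers total sulfide at comparable growth. Propargylglycine is my moderately confident favorite, while untested aminooxyacetate carries a real risk of spending your only run on an arm that releases as much or more.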